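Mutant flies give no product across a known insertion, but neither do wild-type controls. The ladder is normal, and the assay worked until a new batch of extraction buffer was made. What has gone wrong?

The new extraction buffer is the likely culprit, since the wild types failed too. Most likely it inhibits the PCR, through too much EDTA or salt, a wrong pH, or an undiluted stock. Next is a proteinase K problem: either it was missing or inactive, or it survived the heating step and is digesting the polymerase. A coincidentally failed PCR reagent is less likely.

One run should separate these. Test an old DNA prep that worked, a new wild-type extract neat and diluted 1:10, and old DNA mixed with new extract, plus a water control. If dilution rescues the band or the mixture fails, you have inhibition. If reheating the extract at 95°C for ten minutes cures it, that was proteinase K. If only reactions containing old DNA work, extraction failed. If old DNA alone fails, replace the PCR mix and primer dilutions.

Meanwhile, remake the buffer. Standard squish buffer is 10 mM Tris pH 8.2, 1 mM EDTA and 25 mM NaCl, with 200 µg/ml proteinase K added fresh. Use 50 µl per fly, incubate for 30 minutes at 37°C, heat for five at 95°C, and use 1 µl per reaction. A column kit is the fallback.

Mutants may still give nothing if the insertion is too long to span, so confirm them with an insertion junction primer pair.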